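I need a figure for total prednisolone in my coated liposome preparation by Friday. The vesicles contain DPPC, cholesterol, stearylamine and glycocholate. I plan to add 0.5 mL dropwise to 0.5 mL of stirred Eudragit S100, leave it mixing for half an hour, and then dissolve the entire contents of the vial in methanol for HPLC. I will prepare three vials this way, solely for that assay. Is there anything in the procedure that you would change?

Your dropwise addition can stay. I would change it if you needed intact particles with a small diameter and a narrow distribution, because these positively charged liposomes coat more uniformly when added quickly. For that purpose, I would use about 250 µL/s into an excess of briskly stirred S100.

You are dissolving everything in each vial, though. A vial holds the same amount of prednisolone whether its liposomes are separate or stuck together, and you are taking no subsample of the suspension that clumps could make unrepresentative. Faster addition therefore cannot change your total.

Put your care into the volumes and the recovery. Mix the liposome stock, pipette each 0.5 mL accurately and coat as you described. Add methanol directly to the coating vial and mix until the particles have dissolved. Transfer everything to a volumetric flask, including methanol rinses of the walls and stir bar, and make up to the mark. Multiply the HPLC concentration by the flask volume and any further dilution factor to obtain total drug. Go ahead with all three vials as planned.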